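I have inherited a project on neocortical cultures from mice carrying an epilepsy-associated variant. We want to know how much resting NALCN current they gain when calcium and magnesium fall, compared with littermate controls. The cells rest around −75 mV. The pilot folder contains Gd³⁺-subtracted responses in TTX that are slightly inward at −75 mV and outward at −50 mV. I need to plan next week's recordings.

That sign change bothers me. NALCN reverses near 0 mV, so it should be inward at both voltages. Low divalents may be recruiting a voltage-dependent outward current that Gd³⁺ also blocks. A resting measurement would then understate NALCN, and a genotype difference could reflect either current. Extra cells won't fix that. I need to measure where the outward current is weakest and work back to rest.

First, I'll keep 1 µM TTX throughout, since low divalents move sodium window current toward rest. From −70 mV, I'll give 50 ms steps from −100 to −50 mV, spaced by 10 mV, with leak subtraction off, and average each step's last 5 ms.

Next, I'll run this with both divalents at 1.1 mM and then 0.2 mM, and repeat the pair in 10 µM Gd³⁺. For every cell, I'll calculate:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

I'll look for a very negative reversal and for outward current that rises and fades at −60 to −50 mV. This current is poorly characterized, so I can't assume internal cesium removes it. If D proves linear and heads toward zero at 0 mV, the resting measurement will do.

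Otherwise, I'll check that D(V)/V flattens at the bottom steps, then use:

ΔI_NALCN(−75) = 0.75 × D(−100).

If it doesn't flatten, I'll try lower voltages and mark the estimate unresolved.

I mustn't write "at most" beside this number. It assumes ohmic NALCN, but the channel can lose conductance with hyperpolarization in cell lines. That could leave me nearly threefold low, and a deeper anchor might be worse. Inward current decaying during a step would warn me, although flat traces wouldn't prove constant conductance. Other Gd³⁺-sensitive currents could also inflate the number, so firm attribution needs knockdown.

Finally, I'll report scaled and measured resting currents for both genotypes.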